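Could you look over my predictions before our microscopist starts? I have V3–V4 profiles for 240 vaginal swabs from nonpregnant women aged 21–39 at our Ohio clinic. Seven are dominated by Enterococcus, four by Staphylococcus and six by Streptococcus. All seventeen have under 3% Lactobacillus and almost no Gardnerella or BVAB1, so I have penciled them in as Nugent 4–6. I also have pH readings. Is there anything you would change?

Change the eleven Enterococcus and Staphylococcus predictions to 0–3. Awarding four points for absent lactobacilli and none for cocci follows the rules, but smears from these communities most often score low. A small Lactobacillus read fraction does not reliably raise the score, and the reason remains untested.

First, confirm your groups. Match your taxon names to VALENCIA's, then compare sample proportions p with each reference centroid q using θ = Σpq / (Σp² + Σq² − Σpq). Take the highest value, inspecting weak matches and near ties. The low prediction applies to IV-C2 and IV-C4. Keep the Streptococcus samples, probably IV-C1, separate and mark their category as uncertain.

Next, have the slides read without your predictions attached. Tabulate scores by subtype, noting how many women contributed. These subtypes are rare, so the expectation is approximate and some slides may score higher. Revisit disagreements with separate rod and coccus counts before blaming either assay.

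Treat pH as supporting information only, and do not describe a low score as proof of Lactobacillus dominance or health.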